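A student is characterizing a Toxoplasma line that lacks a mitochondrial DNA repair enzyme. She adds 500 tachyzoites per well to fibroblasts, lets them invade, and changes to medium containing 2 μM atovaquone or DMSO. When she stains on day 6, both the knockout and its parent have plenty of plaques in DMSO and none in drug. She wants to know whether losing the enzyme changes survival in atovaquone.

**1. Do the blank wells show that both lines died?**

No. A plaque requires survival plus enough growth to clear a patch of cells. Parasites with faulty mitochondrial DNA repair can survive atovaquone while growing too slowly to do that by day 6. Clusters of healthy vacuoles at high magnification would reveal them.

**2. Should she shorten the exposure to obtain countable plaques?**

No, because that measures recovery after washout. She should lengthen the incubation. She adds drug after 4–5 hours of invasion, leaves it on, and checks spare plates for vacuoles on days 5 and 7. She fixes the undisturbed treated plates of both lines together at about day 12. That timing rests on one mutant lineage, so her spares should confirm it.

**3. How does she calculate and interpret survival?**

For each line, she calculates 100 × treated plaques / DMSO plaques, including small ones. The DMSO plates are fixed separately on days 5–7, before plaques merge, and she reports both times. Plaques that emerge only late suggest tolerance.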